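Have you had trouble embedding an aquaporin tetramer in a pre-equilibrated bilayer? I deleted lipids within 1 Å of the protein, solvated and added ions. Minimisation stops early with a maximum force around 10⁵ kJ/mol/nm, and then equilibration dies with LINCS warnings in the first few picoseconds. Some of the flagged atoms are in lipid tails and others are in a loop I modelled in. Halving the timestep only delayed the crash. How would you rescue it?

My best bet is a lipid tail threaded through the modelled loop or an aromatic ring, which minimisation cannot undo. Inspect the maximum-force atom named in the log.

- If a tail is threaded or clashing, delete that lipid. A 1 Å cutoff is tight, so recut at 1.5 to 2 Å between heavy atoms, including periodic images.
- If the protein also fails to minimise alone, rebuild the loop, checking for overlaps and stretched peptide bonds.

Minimise by steepest descent to below 1,000 kJ/mol/nm. Equilibrate for 250 ps at 1 fs with protein heavy atoms restrained at 1,000 kJ/mol/nm², leaving the loop free. Then release the restraints over 5 to 10 ns at 2 fs with semi-isotropic pressure coupling. If it still crashes, repack the lipids around the repaired tetramer with CHARMM-GUI.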